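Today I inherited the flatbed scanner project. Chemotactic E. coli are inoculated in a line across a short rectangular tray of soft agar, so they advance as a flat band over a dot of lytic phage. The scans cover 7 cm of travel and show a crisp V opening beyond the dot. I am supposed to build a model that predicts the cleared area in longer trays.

Wherever cells have been killed, attractant goes unconsumed. My V therefore holds bait for its own flanks, which may turn inward, merge, and carry along just a thin infection. Extending its sides could badly exaggerate the area.

I need separate fields for nutrient and attractant, plus about 1/CV² sequential infection stages, where CV is the latent period's coefficient of variation. With one resource or one exponential stage, I could match these scans and wrongly predict endless widening. I will check by scanning a 24-cm tray for two days and following the gap at the front.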